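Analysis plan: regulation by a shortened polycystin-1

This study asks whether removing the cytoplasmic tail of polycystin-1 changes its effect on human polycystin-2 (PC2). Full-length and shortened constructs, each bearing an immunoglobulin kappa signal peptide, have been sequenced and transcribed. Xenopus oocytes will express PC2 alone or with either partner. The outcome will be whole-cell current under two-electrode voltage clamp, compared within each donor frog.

The customary design records after two or three days and substitutes F604P when wild type looks silent, but it could invert our answer. Polycystin-1 can approximately double wild-type current while reducing inward F604P current. We will therefore base all primary comparisons on wild-type PC2 at day 7. About 90 ng of mRNA can yield current by then, despite yielding none at days 3–5.

**Calibration.** These conditions derive from one laboratory using continuous shaking and are not a proven optimum. We will first examine 30, 60, 90 and 120 ng at days 5 and 7, and confirm a condition that preserves health and clearly exceeds same-age water controls.

**Expression.** The default PC2 dose will be 90 ng in 50 nL, held constant across partner groups. Oocytes, including spares, will be kept at 16–18 °C in ND96 with antibiotic, a standard but unvalidated starting point. Any secondary F604P group will receive only 30 ng to limit cell death.

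**Measurement.** The bath will contain buffered 100 mM NaCl, with calcium omitted because it reduces current. Cells will be held at −50 mV and stepped for 400 ms from −100 to +100 mV in 20 mV increments. We will subtract mean water-control current from end-of-step values and express each partner group relative to PC2 alone.

**Acceptance.** Because aging oocytes develop background currents, D643K must suppress the signal at a 1:1 mRNA ratio without changing background when injected alone. Supporting evidence will be slight outward rectification distinct from scaled controls, a straighter curve with more inward current in 100 mM KCl, and extracellular tag staining without permeabilization. Reversal potentials should indicate K⁺ > Na⁺ > Ca²⁺ > NMDG⁺, with 10 µM T16A(inh)-A01 providing partial chloride-current block. For equimolar monovalent substitutions, we will use P_X/P_Na = exp[F(E_X − E_Na)/RT].

**Scope.** Conclusions will not extend to native cilia or endoplasmic reticulum.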